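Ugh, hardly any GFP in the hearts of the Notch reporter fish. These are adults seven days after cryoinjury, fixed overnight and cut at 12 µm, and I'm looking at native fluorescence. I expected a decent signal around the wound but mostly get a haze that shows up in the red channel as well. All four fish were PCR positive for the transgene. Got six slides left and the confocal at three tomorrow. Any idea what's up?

Most likely you're seeing autofluorescence, with the real GFP too weak to show through. Haze in both channels is typical of injured heart, where muscle, blood and dead tissue all glow, and overnight fixation adds background while dimming native GFP. I'd start an anti-GFP stain today with a far-red secondary, since background is much lower there.

Use three slides and save the rest. Stain two, and leave the primary off the third. Assuming these are cryosections, wash in PBS, then block for an hour in 5% serum with 0.3% Triton. Incubate overnight at 4 °C in chicken or rabbit anti-GFP at about 1:500. Tomorrow morning, wash three times for ten minutes, add an Alexa 647 secondary at 1:500 with DAPI for one to two hours, wash again and mount by noon. If they're paraffin sections, processing probably killed the fluorescence, and you'll need dewaxing and citrate retrieval first.

At the confocal, set the background using the no-primary slide and keep the settings fixed. Look first at the valves and endocardium away from the injury, which usually have Notch activity, then at the endocardium in and around the wound. Real signal should follow cell shapes and be absent from the control. Collect the empty red channel too, as it helps identify glowing blood cells and macrophages.

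If the valves are positive but the wound isn't, the stain worked, so check that your sections pass through the injury border. If everything is blank, suspect the antibody or a silenced transgene, since PCR only shows that the DNA is there. Staining a borrowed GFP-positive section alongside tonight will separate those two. Should silencing look likely, use the spare slides for a notch1b or Notch target in situ.

For the next batch, pick fish that were visibly bright as larvae, and fix hearts for just one to two hours at room temperature in fresh, methanol-free 4% PFA.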